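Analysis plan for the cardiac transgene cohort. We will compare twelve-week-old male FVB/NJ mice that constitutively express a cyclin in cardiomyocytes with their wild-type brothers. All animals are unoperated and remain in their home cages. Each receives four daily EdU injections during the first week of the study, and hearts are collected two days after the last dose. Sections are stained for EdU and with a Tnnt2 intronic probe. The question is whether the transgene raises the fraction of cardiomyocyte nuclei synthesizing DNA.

An EdU injection records only the DNA synthesis occurring shortly afterward. That matters following permanent coronary ligation, when cardiomyocyte labeling peaks around days 12–15 and first-week doses largely miss it. These mice have no injury to start such a wave, so the planned week is as representative as the next, and we will keep it. For each mouse, we will calculate 100 × double-positive nuclei / all probe-positive nuclei, scanning whole sections because positives will be scarce. Genotypes will be compared with animals as replicates.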